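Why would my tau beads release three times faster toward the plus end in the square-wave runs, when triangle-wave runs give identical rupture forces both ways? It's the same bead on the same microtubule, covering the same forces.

I'd first suspect the square-wave jumps themselves, because a simple bond with a threefold directional bias should show it in ramps too. These are the possibilities.

1. Sudden loading creates the asymmetry. A jump can load at thousands of pN/s, which may change how the bond breaks in one direction, even at matched plateau forces. Discarding early releases wouldn't undo that. This is uncertain for tau, so lengthen the rise time and see whether the bias fades.

2. The two plateaus carry unequal loads. An off-center attachment or shifted zero adds force one way and subtracts it the other, while ruptures measured from their local baseline escape the error. For a 2 nm distance parameter, an offset of about 1 pN is enough. Recalculate each plateau against the adjacent unbound baseline, allowing for drag, and recenter.

3. The ramps hide a real difference. That same bond would shift its rupture force by only about 2 pN, which small samples, missed early ruptures or unequal loading rates can obscure. For each direction, take attachments that begin at zero force, divide the releases in each force bin by the time spent there, then compare with the square-wave rates.

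4. The protocols sample different binding states. Jumps catch weak attachments that ramps shed early or give time to slide and rebind. Look for two-component dwell distributions and small slips, and try ramps five to ten times faster, which should bring out the asymmetry in this case.

Do the reanalysis first, then run that bead on a microtubule pointing the opposite way. If the fast direction stays fixed in the lab, it's the instrument. If it follows the plus end, the jump could still be causing it, so report it as protocol dependent unless slow ramps, around 5 pN/s, show it too.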